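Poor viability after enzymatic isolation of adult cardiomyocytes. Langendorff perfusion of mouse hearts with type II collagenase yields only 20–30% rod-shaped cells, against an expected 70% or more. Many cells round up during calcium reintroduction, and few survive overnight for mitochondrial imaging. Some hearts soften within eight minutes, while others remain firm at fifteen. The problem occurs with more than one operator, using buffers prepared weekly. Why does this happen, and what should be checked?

The likeliest cause is inconsistent perfusion, since softening times vary so widely. Ischaemic or badly digested cells have damaged membranes and hypercontract when calcium returns. Check in this order:

1. Check cannulation. Give heparin beforehand, aim to perfuse within three minutes of excision, exclude bubbles, and keep the tip above the aortic valve. The heart should blanch promptly and evenly.
2. Measure flow and temperature at the cannula tip, aiming for about 3 to 4 mL/min and 37 °C.
3. Standardise digestion. Use one tested collagenase lot, freshly dissolved and dosed by activity. Stop when the heart is swollen and soft, quench with 5 to 10% serum, and triturate gently with a wide-bore pipette.
4. Prepare buffers daily in ultrapure water, at pH 7.4 when warm, with 10 mM butanedione monoxime (BDM).
5. Restore calcium to about 1.2 mM in four or five steps over 20 minutes, letting cells settle by gravity.

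Counting rods before and after calcium separates the causes. Low initial yields implicate perfusion or digestion, while later losses suggest overdigestion or rushed reintroduction.

For overnight culture, plate on laminin, remove unattached cells after an hour, and replace BDM with blebbistatin. Wash that out before imaging, as it is fluorescent and phototoxic under blue light. If cannulation remains unreliable, try Langendorff-free ventricular injection with the aorta clamped.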